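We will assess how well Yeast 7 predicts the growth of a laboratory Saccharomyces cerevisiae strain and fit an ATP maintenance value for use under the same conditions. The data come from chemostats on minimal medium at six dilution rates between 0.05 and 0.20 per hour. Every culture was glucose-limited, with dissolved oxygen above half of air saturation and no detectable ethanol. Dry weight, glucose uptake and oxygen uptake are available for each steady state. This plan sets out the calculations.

The choice of procedure depends on the metabolic range covered. Yeast 7 overpredicts growth at high glucose-to-oxygen uptake ratios, where a loop through the unsupported mitochondrial aspartate transporter r_1117 probably substitutes for respiratory energy. Data reaching that regime require bounds of (0, 0) on the reaction, followed by a search for loops in a flux-minimized solution if an excess persists, before maintenance is fitted.

Our cultures all had ample oxygen and made no detectable ethanol. They were respiring, with glucose as the single limiting nutrient, so none lies in that regime. We will therefore carry out an ordinary maintenance fit.

1. We will express uptake rates in millimoles per gram of dry weight per hour and take each dilution rate as the measured growth rate.

2. For each steady state, we will constrain glucose exchange, r_1714, and oxygen exchange, r_1992, to the measured rates, using negative values for uptake. The remaining nutrient exchanges will reflect the medium.

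3. We will maximize growth and record the solver status and the unadjusted prediction. If a case is infeasible, we will check its units, signs and measurement uncertainty.

4. We will vary the non-growth ATP maintenance demand, solve all six conditions at each value, and choose the single value that minimizes the sum of squared differences between predicted and measured growth.

5. We will plot predictions against measurements before and after fitting. We will report slope, intercept and residuals together with correlation, because correlation alone would not reveal predictions that are all too large by the same factor.

6. We will repeat the fit with each steady state omitted in turn to see whether any one of them dominates the estimate.

The fitted value will be reported as a calibration for this strain and model during respiratory, glucose-limited growth within the sampled dilution rates.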